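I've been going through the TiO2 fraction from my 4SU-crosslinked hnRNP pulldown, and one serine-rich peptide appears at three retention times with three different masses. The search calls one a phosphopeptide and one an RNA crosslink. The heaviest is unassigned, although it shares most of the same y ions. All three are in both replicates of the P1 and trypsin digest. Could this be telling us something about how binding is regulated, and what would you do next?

Possibly, but my best bet is that the heaviest form is a crosslink with a second phosphate on the nucleotide. Although P1 leaves monophosphates, this can be the commonest 4SU adduct after TiO2. The alternatives are a longer RNA remnant or a crosslinked phosphopeptide. The shared y ions suggest that the modifications are towards the N terminus or fall off during fragmentation.

1. Subtract the crosslinked form's neutral mass from the heaviest. A difference of 79.966 Da means an extra phosphate on either nucleotide or peptide, whereas 305.041, 306.025, 329.053 or 345.047 means another C, U, A or G.

2. Search again against a small database, adding the diphosphate adduct (C9H12N2O11P2, +385.9916 Da). Phosphorylation plus the 306.0253 Da adduct has exactly the same mass, so a match alone won't distinguish them.

3. Look for several fragments showing whether the serines carry phosphate without the RNA. Phosphoric acid loss won't settle this, because nucleotides give it too. If it remains ambiguous, request targeted EThcD.

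4. Treat an aliquot before TiO2 with lambda phosphatase, which acts poorly on nucleotides. If your ordinary phosphopeptide disappears but the heaviest form persists, the phosphate is probably on the nucleotide. If both disappear, suspect a crosslinked phosphopeptide.

5. If both phosphorylation and crosslinking hold up, compare the phosphorylated to unphosphorylated ratio in crosslinked and uncrosslinked peptides across three replicates. Use targeted runs before TiO2, which discards the unmodified form. Depletion among crosslinks would suggest that phosphorylation weakens binding, although ionisation and crosslinking efficiency can also differ.

A confirmed doubly modified peptide alone would show that the phosphorylated protein can contact RNA. To claim regulation, I'd compare wild type with alanine and phosphomimetic mutants by CLIP, checking localisation too, since phosphorylation moves some hnRNPs out of the nucleus.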